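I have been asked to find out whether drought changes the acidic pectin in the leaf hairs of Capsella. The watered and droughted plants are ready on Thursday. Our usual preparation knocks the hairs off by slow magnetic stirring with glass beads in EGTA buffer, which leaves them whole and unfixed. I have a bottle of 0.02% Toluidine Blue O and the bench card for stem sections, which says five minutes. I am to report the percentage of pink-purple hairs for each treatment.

I should allow about an hour in the dye, and confirm that time before Thursday. The card was written for cut tissue. Arabidopsis hairs also colour within five minutes if they have been vortexed, but after gentle stirring most need much longer. The likely reason, though unproven, is that rough handling opens a way in for the dye. My hairs will be stirred, so following the card could make pectin-rich cells look negative. If drought made them more fragile, I might even mistake breakage for extra pectin.

I will stir both treatments identically, mix 20 µL of rinsed hairs with 20 µL of dye, and keep the closed tubes dark at room temperature. The hour comes from qualitative observations in Arabidopsis, so Capsella needs its own check. I will look at both treatments after 5, 30, 60 and 120 minutes, and use a single time at which neither stained fraction is still rising. A vortexed aliquot will show me that the dye works. Pale hairs stay in my denominator, and if there are many, I will stain longer before concluding anything.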